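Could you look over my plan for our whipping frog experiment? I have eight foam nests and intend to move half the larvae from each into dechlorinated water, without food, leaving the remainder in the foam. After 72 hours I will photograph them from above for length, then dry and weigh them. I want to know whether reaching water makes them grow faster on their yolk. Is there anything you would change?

Yes, inspect the guts of both groups before anything goes into the oven. Even in water that looks clean, larvae may take in microbes and detritus and be defecating within two days, while their nestmates are still full of yolk. Your weights would credit that intake to yolk. This is poorly documented, and its contribution to growth is unknown, so find out what your species does.

Collect from every nest at transfer, then from both treatments at, say, 12, 24, 48 and 72 hours. Take your photographs from underneath as well, through a dissecting microscope, and cut open any opaque bellies. Give each larva one score for yolk, another for foreign contents and a third for feces.

The first sign of ingestion closes your window for studying yolk conversion. For earlier samples, separate tissue from yolk, discard other gut contents, and divide dry tissue gain by dry yolk loss for each nest and treatment. A size advantage within that window supports your idea. If it emerges later, report greater growth in water, with yolk use and incidental feeding both possible.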